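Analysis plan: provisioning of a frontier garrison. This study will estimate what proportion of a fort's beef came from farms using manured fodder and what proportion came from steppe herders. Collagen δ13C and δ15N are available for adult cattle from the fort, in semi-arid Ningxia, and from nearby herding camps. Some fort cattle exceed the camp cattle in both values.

Before assigning suppliers, we will subtract D × (f_animal − f_camp) from each animal's δ15N excess, where f is δ13C-derived C4 intake, weighted by nitrogen content. D represents the natural enrichment of wild C4 over coexisting C3 herbs, which could make range cattle look farm-fed. We will use 2.3‰, varying it over 1–5‰ for species composition. Because evidence is inconsistent, we will also test zero and negative values and check local unmanured plants. Only cattle with residuals clearly above zero, after propagating uncertainty, will count as possibly fed manured crops. The rest will remain unassigned.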